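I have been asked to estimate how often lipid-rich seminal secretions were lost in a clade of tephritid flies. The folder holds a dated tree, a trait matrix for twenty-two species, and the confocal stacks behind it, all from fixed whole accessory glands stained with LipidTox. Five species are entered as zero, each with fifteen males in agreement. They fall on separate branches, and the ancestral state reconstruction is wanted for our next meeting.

Every zero comes from an unopened gland. Some species' walls may block the dye, however many males agree, so my reconstruction could invent losses. I will recode all five as unknown and request restaining of punctured glands, with retained contents confirmed and a positive species opened alongside. Luminal structures that stain with LipidTox earn a one. A zero requires exposed secretion negative with both LipidTox and a chemically unrelated dye, plus no similar structures under differential interference contrast. Until then, I cannot count any of these branches as a loss.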